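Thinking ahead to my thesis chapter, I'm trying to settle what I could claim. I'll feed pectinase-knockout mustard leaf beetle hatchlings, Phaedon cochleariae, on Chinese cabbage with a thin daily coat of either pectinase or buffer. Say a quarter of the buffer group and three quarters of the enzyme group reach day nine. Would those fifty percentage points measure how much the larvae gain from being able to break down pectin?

I should add boiled pectinase and bovine serum albumin (BSA) groups before assigning any number to pectin breakdown. Both partly rescue these hatchlings, and BSA has no pectinase activity at all. Perhaps the protein nourishes them, or perhaps it makes them eat more leaf. Either way, fifty points would describe the entire supplement and overstate the catalytic share.

Active enzyme does beat both controls, so I still expect a real effect to write about. If boiled enzyme landed at one half, for instance, I could claim twenty-five points for catalysis. BSA minus buffer would give my estimate of what protein alone contributes.

For those subtractions to work, all four groups must run together, with the same wetting agent and matched protein masses, and my boiled aliquot must test inactive.

Detecting twenty-five points takes about four times as many larvae as detecting fifty. I'll therefore begin with several cages each of buffer and BSA at my enzyme dose, noting survival and consumption per live larva, and size the thesis experiment for the narrowest gap I'd want to report.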